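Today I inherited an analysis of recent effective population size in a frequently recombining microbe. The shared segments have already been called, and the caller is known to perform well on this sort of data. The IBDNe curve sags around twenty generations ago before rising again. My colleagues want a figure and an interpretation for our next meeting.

I should rerun after pruning relatives at several thresholds, reaching pairs whose shared length covers a quarter to half of the map. Segments from ancestors under 1.5 generations back can partly cause this sag despite accurate calling. Deleting them helps greatly in simulations, but I lack real segment ages, so pruning is an unvalidated stand-in. Raising the length cutoff would keep them and worsen older estimates. Since results vary between labs, I will check pruning against a simulated smooth history. I won't call this a bottleneck without separate evidence.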